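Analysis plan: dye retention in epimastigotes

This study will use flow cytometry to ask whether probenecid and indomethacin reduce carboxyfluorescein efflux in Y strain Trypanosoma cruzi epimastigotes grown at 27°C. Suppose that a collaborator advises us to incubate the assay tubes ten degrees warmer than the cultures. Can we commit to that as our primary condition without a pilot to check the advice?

Yes. The effect is established for this strain, stage, dye and pair of drugs. Either inhibitor brings about a third to a half of the cells into the retaining gate at 37°C, whereas the response at 27°C is small enough to overlook. No pilot is needed to choose the temperature.

Samples will receive 7.5 mM probenecid, 600 µM indomethacin or vehicle during both a 30-minute load (5 µM carboxyfluorescein diacetate in RPMI with glucose) and a 30-minute dye-free efflux. MK-571 at 200 µM will be the positive control. The outcome will be the percentage of live cells retaining dye, minus that in the vehicle control at the same temperature.

The advice does not guarantee that these doses are harmless at 37°C or leave loading unchanged, so the main experiment will include a dead-cell stain and a post-loading reading. A parallel 27°C arm, gated separately, will describe transport under growth conditions, and a weak response there will not count as absence.

We specify 37°C as the primary condition.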